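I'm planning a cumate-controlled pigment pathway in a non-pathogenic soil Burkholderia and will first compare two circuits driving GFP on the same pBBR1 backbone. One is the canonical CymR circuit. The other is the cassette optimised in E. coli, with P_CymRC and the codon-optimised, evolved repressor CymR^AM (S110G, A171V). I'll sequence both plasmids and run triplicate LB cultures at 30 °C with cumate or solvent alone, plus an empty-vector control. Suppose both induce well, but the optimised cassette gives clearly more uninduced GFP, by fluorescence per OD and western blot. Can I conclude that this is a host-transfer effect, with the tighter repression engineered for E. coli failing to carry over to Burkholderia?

Your measurements would establish the difference in Burkholderia well. Sequencing excludes a damaged construct, the empty vector accounts for autofluorescence, and the western shows that the extra signal is GFP protein. Solvent controls cover vehicle effects, and good induction shows that both repressors work. The shared backbone also makes a large copy-number difference less likely.

A host-transfer effect, though, means that the relative behaviour of the circuits changes between hosts, and you will have measured only one host. The other half of the claim rests on the optimised cassette being tighter than your canonical circuit in E. coli. Being optimised there doesn't establish that. As I recall, CymR^AM was selected for a combination of properties, including dynamic range and specificity, and any improvement would have been relative to its own starting construct, with a particular backbone and repressor supply. That need not be the canonical circuit you are using.

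This matters because your cassettes differ in promoter and operator context and in repressor coding sequence, as well as in the two substitutions. A stronger output promoter can give more uninduced GFP despite equal or better fold repression. Less repressor expression could also make the optimised cassette leakier on pBBR1 in either species. Both would give exactly your result without anything having been lost in transfer. Poor expression of the recoded repressor in a GC-rich host is plausible too, but your data would not distinguish it from those alternatives.

So you could conclude that the optimised cassette has higher basal expression in your strain, but calling it a host-transfer effect risks explaining the loss of an advantage these constructs never had. Since pBBR1 replicates in E. coli, run the same two plasmids there under matched conditions, comparing both basal output and fold induction. If the optimised cassette is tighter there and leakier in Burkholderia, your interpretation is supported.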